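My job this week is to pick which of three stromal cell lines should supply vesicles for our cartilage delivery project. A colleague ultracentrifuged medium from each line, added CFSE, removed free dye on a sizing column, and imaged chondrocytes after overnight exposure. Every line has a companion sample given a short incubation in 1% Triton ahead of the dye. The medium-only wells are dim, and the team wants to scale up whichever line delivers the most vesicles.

These images arise from three steps, none of which is specific to vesicles. The spin collects whatever sediments, CFSE attaches to available protein amines, and the column passes large particles early. A line that sheds plenty of aggregated protein could therefore win my ranking.

The companion samples will not automatically correct this. They may be about as bright as the untreated ones, because membranes can survive and aggregates can persist or form during lysis. Subtracting them might even penalize the line with the toughest vesicles. Dim medium-only wells tell me nothing about aggregates made by the cells.

Before choosing, I will put treated and untreated eluates from every line through particle counting, fluorescence measurement, and electron microscopy. If I see bilayers after Triton, I will test longer incubations and greater volumes. My guide is detergent per lipid, approximately 10^11 × microliters of 1% Triton / particles. For 3 × 10^11 particles in 10 µL, that is only about three, which could be borderline. If I find fluorescent particles but no bilayers, I will try a density gradient.

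For the cell comparison, I need buffer and dye-only wells alongside unconditioned medium taken through the whole procedure. Each pair must begin with equal material and be dosed by equal eluate volume. Serial dilutions will tell me whether I could see a major decrease. I will threshold against the blanks, discard large autofluorescent debris, and use positive area to compute 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval over independent preparations.

Low residuals would let me rank detergent-sensitive signal. High ones would leave me ranking only cell-associated CFSE-labeled material, and I would postpone scaling up without concluding that delivery had failed. The warning rests mainly on one tumor vesicle source, and these precautions are unproven, so I must check each line separately.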